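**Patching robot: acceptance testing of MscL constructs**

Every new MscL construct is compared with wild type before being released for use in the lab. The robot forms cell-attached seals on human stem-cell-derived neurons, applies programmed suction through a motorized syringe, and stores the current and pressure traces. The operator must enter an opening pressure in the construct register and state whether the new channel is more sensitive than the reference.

1. Load matched 6–10 MΩ pipettes, because tip size affects the tension that suction produces.
2. **Program repeated ramps to about 150 mmHg, with recovery between them.** A single ramp often evokes only partial activity, which can make a sensitive construct resemble wild type. Begin with ten cycles, then fix the count and timing in pilot runs.
3. Turn off any rejection based on threshold drift, since a falling threshold may mark the response you need. Do reject sweeps whose current stays off baseline.
4. Grade waveforms with construct and pressure concealed to prevent bias. Clusters of small events are partial. Larger, quieter currents with a sharp closure are full.
5. **Register the mean onset pressure of full responses, counting each cell once.** Mixing in partial values shrinks real differences.
6. Log partial thresholds, cycles to conversion and the share of unconverted patches separately, so users can see what the entry leaves out.
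7. Validate the routine, because it has only limited support from hand-applied suction. Full thresholds should level off across cycles and agree with excised patches, while reporter-only neurons should give no comparable current.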